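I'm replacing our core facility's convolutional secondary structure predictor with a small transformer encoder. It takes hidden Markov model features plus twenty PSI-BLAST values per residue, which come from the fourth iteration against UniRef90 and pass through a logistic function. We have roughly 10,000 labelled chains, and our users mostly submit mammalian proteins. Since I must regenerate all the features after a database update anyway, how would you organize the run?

Widen the PSI-BLAST input to forty values and fill it from iterations one and two. A fourth-iteration profile describes a broad family whose members need not share your query's helix and strand boundaries. Accuracy tends to fall as iterations continue, so you might regain about two points.

Submit whole sequences with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, an `-out_ascii_pssm` filename, and a hit limit in the thousands. Inspect a few jobs for both outputs, copying the first profile wherever the search converges early. Concatenate the two log-odds blocks with the one-hot residues and your hidden Markov model features. Drop the logistic function, which flattens large scores and may carry a small penalty.

The evidence across groups is uneven, and a transformer deserves its own check. On validation chains, compare the pair with each member alone, and toggle the logistic function separately. Repeat over seeds and resample by chain to see whether the gaps exceed noise. Reserve one final evaluation for proteins below 25% identity to everything used in training or tuning.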